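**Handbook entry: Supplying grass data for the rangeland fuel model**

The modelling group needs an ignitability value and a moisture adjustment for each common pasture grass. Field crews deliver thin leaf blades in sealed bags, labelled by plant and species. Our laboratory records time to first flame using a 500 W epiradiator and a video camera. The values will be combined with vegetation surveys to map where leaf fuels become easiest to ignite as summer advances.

1. **Support samples on 2-mm wire mesh about 1 cm above the disc.** Fine grass laid on the disc itself can ignite at once. The model would then receive near-zero values for every species, however many runs were averaged.

2. **Check the exposure.** Start with 370–400 °C, read by thermocouple at the unloaded mesh, and a steady vertical airflow of 0.1 m/s. Wattage alone does not define the heating.

3. **Weigh 0.2 g of 2-cm segments per run.** Less may fail to light, while more lets pile height affect the result.

4. **Pilot both extremes, because these settings rest on little evidence.** The driest, thinnest sample's delay must span many frames and clearly exceed placement time. The wettest, thickest sample must flame. Widen the gap for immediate ignition, narrow it for smouldering, and then fix the geometry. Choose replication from the pilot variance.

5. **Divide each plant's leaves to obtain paired measurements.** Keep the fresh share sealed for no more than 48 hours. Dry the other at 70 °C for at least 48 hours, weighing it before and after.

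6. **Film both at 25 frames per second.** Delay is the frame count from placement to first flame divided by 25. Expect about 1–4 s, which is short for hand timing.

7. **Calculate the moisture terms.** Moisture content is (fresh mass − dry mass)/dry mass, and its effect is fresh delay minus dry delay. Fresh rankings alone may mostly reflect wetness on collection day.

8. **Plot the delays before release.** A cluster at the timing limit suggests excessive heating. Supply uncertainties, since an overall species difference does not establish an exact order.

9. **Fill gaps with published values only if sample position, temperature and ignition source match.** A pilot flame, for example, may shorten delays.

10. **Label the output as leaf ignition data.** Flaming duration and whole-plant combustion rate need their own measurements, including whole-plant burns.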